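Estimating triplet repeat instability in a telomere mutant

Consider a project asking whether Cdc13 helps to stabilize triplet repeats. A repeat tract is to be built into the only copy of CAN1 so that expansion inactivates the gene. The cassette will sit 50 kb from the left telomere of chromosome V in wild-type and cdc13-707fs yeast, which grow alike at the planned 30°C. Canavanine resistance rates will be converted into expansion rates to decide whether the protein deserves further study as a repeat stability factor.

The conversion requires knowing how often the reporter fails for other reasons in each strain. Borrowing the wild-type background is wrong here. Although the mutant grows normally, its capping defect exposes single-stranded DNA out to about 70 kb on this arm, and ordinary mutations at 50 kb arise about four times as often. These also confer resistance and could be mistaken for expansions.

Build a repeat-free cassette at the identical position in both genotypes. Grow at least twelve colonies of each of the four strains at 30°C, and determine the resistant frequency f and cell number N for each colony. Solve μ = f/ln(Nμ), then compare median rates with 95% confidence intervals. An increase in the repeat-free mutant cannot be credited to the tract. Size the tract by PCR in independent resistant isolates, and count only lengthened tracts as expansions.

To ask about repeats apart from this local damage, relocate the cassette, starting just beyond 90 kb. Choose a site where the repeat-free rates are equal in mutant and wild type, and base the decision about Cdc13 on confirmed expansions there.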